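Antibody staining of intact bacteria is meant to establish whether a protein has reached the surface. Yet one amino acid substitution can eliminate staining while the protein is still exported and working, probably because a changed fold tucks away the sites that the antibody recognises.

Similarly, oxidant treatment can erase a protein's usual band from a non-reducing blot, although most molecules still migrate there. A reversible modification probably conceals them. Both methods register only what the antibody can touch.

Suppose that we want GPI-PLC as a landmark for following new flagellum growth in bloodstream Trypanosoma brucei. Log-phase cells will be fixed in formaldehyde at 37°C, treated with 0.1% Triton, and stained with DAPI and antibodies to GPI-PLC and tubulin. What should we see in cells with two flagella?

This landmark also depends on access, and an obstructed site reads as an empty one. The potential obstruction, in place of a fold or modification, is the overlying variant surface glycoprotein coat. Expect clear tubulin but no GPI-PLC on either flagellum, leaving nothing to measure.

Fixation at 37°C abolishes this staining, apparently by cross-linking the coat into a barrier that Triton cannot open. The cells must be cold before fixation. Dilute them with five volumes of ice-cold buffer containing 10 mM glucose, pellet at 4°C and wash cold. Resuspend, add an equal volume of ice-cold 6% paraformaldehyde, and hold at 0°C for 10 minutes.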